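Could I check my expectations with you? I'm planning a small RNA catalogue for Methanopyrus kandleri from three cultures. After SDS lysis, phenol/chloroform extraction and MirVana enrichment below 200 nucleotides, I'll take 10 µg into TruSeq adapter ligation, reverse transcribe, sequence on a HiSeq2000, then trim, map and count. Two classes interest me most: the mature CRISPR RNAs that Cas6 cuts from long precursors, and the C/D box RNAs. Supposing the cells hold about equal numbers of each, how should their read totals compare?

Equal numbers of molecules would give similar read totals only if both classes entered the library about equally well. Both are short enough to come through your size enrichment, so I would look next at their ends. TruSeq small RNA ligation needs a 3′ hydroxyl for the first adapter and a 5′ monophosphate for the second.

Cas6 leaves the wrong chemistry on both sides. It cuts without a metal ion, producing a 5′ hydroxyl and a 2′,3′-cyclic phosphate or 3′ phosphate. Later trimming can give a CRISPR RNA a usable 3′ end, but the repeat-derived 5′ tag normally keeps its hydroxyl, and that alone blocks the second ligation. I see no end repair in your plan. Starting with 10 µg or sequencing more deeply won't correct the proportion, and all three cultures will share the bias, so the replicates could agree very well and still mislead you.

What about the C/D box RNAs? They won't be captured perfectly either, since some archaeal ones are circular and their structure can hinder ligation. Still, linear forms with a 5′ phosphate and a 3′ hydroxyl can enter the library, whereas nearly every mature CRISPR RNA carries a blocking end. I wouldn't expect those losses to balance.

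I would split each sample and treat one portion with T4 polynucleotide kinase, first without ATP at mildly acidic pH to clear the 3′ phosphates, then with ATP to phosphorylate the 5′ ends. Synthetic spike-ins with each kind of end would show how well the repair worked, and northern blots against known standards would give a better abundance comparison.

With the protocol as written, expect C/D box reads to far outnumber mature CRISPR RNA reads, plausibly by orders of magnitude, even though the cells hold equal numbers of each.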